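Dear colleague,

A microbial taxonomist naturally assumes that a genus assignment is safe when different tree methods return it. Among close freshwater relatives, though, a few misaligned bases in the reference set can send every method to the wrong genus, since all start from that alignment.

Yeast geneticists meet something similar. Bursting, drug sensitivity and stress signalling jointly suggest a flimsy cell wall, yet retained glycerol can produce all three, probably by pressing outward on a reinforced one. Further tests help little when they depend on the same doubtful premise.

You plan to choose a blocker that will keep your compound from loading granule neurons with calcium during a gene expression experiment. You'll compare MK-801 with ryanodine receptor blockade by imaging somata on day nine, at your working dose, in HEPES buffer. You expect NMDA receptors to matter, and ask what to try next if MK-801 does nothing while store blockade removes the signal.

Notice that every verdict would come through one readout, whose omissions would recur with each new test. The somatic trace is your reference alignment, and trying another antagonist would be like switching tree methods or adding a fourth wall-stress symptom. Your supposed result can occur alongside substantial NMDA receptor influx, probably in neurites. You might discard MK-801 and leave calcium entering cells that you believed were protected.

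Unlike an alignment, the trace has nothing in it to correct, so collect something new. Confirm that 0.5 µM MK-801 blocks a glutamate response, then measure neurites and total cellular area at several compound concentrations. Above all, assay ten-minute ⁴⁵Ca uptake with each blocker and both together, subtracting blocker-only values. If MK-801 prevents uptake that survives store blockade, use both treatments in your experiment.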